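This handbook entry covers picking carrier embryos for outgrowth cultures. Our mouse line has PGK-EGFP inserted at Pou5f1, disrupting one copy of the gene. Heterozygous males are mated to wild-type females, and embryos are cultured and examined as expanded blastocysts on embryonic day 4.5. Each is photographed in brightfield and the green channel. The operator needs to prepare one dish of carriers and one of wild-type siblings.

A dark embryo can be a carrier when it is scored before the reporter's host gene turns on strongly. For PGK insertions, that onset is around eight cells at Pou5f1 and in blastocysts at Sox2. These Pou5f1 embryos are about two days past onset, so ordinary sorting by colour is appropriate.

1. Set the background with wild-type blastocysts of the same age, because embryos have some autofluorescence.

2. Place green embryos in the carrier dish. Their mothers have no reporter to deposit in the egg, so the signal reflects inheritance from the father.

3. Place dark embryos in the wild-type dish, because carriers should be readily visible by now. No further culture is needed before making the call.

4. Record the counts. Transmission is one half and detection should be nearly complete, so expect about half green, with chance variation in small litters.

5. Include spare embryos from both dishes in routine genotyping and OCT4 staining to confirm the line's identity and protein status. Heterozygotes retain a functional copy and should still stain.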